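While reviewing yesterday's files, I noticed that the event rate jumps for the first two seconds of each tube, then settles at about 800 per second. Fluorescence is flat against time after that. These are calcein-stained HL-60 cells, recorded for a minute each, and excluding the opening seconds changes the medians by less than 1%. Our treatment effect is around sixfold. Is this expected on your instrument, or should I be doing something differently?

Yes, a brief surge is normal on many cytometers as the sample is pushed into the flow cell and the flow settles. With stable fluorescence afterwards and a change of under 1% against a sixfold effect, there is no reason to repeat anything.

Apply the same time gate to every file, dropping the first two or three seconds, which still leaves about 46,000 events per tube. In future, let each tube run for about five seconds before recording, and otherwise carry on as you are.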